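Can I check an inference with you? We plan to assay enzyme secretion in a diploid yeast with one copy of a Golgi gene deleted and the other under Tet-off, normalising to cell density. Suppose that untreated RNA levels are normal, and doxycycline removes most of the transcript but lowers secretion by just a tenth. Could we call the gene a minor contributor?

That tenth is measured from a starting point you have already tampered with. Any shift built into the starting point gets deducted from the answer. In migration assays, for instance, cells given supposedly uniform attractant can drift the same way as test cells, possibly along a residual gradient, so subtraction understates their response.

Your untreated yeast might already secrete poorly, making that tenth the tail end of a large defect.

You could say only that repression lowers this strain's secretion by a tenth. Normal RNA doesn't exclude partial loss of function from promoter replacement, and neither does normal growth. Assay wild type and a native-promoter add-back alongside, with and without doxycycline. If untreated secretion is low and the add-back restores it, count that deficit toward the gene's contribution.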